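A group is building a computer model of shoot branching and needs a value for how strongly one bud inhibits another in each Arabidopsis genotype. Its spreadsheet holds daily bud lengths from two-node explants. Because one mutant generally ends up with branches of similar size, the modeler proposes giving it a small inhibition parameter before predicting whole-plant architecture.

**1. What is the standard summary, and why could it give the wrong parameter?**

The standard summary is the final relative growth index, RGI = longer bud / sum of both buds, with 0.5 read as equality and 1 as full dominance. It is blind to timing. Suppose buds measure 36 and 4 mm, giving 0.90. If the leader halts and the other reaches 33 mm, RGI becomes 0.52. Fitting that value would assign weak inhibition to an explant in which one bud was firmly suppressed, and the architectural predictions would inherit the error. In some genotypes this happens often enough to shift the mean.

**2. How should the spreadsheet be analyzed?**

First identify active buds, using about 2.5 mm/day after confirming that this cutoff divides slow from rapid growth. Calculate RGI only for explants with an active bud, and state their percentage.

Next comes the step that matters most. Graph each explant's top bud against its bottom bud, connecting the points in date order. Classify the trace as simultaneous (diagonal), dominant (along an axis), or sequential (along an axis, then sharply toward the diagonal), and compare class frequencies among genotypes. Inspect lengths against time to see whether the second bud took off only as the first slowed. For sequential cases, graph RGI against time, where catch-up appears as a hump.

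Finally, tabulate the longest bud's lag before activation and its peak growth rate as separate traits.

**3. When is a small inhibition parameter defensible?**

It is defensible when the mutant's buds mainly elongate together. Sequential traces instead suggest strong inhibition that lifts when the leader stops, so the model should treat stopping separately. RGI from before the arrest is helpful supporting evidence, but it has not been validated as a correction. The cause of arrest is unknown, and the group should grow one-node explants alongside two-node ones to learn whether arrest or delayed activation needs a competitor at all.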